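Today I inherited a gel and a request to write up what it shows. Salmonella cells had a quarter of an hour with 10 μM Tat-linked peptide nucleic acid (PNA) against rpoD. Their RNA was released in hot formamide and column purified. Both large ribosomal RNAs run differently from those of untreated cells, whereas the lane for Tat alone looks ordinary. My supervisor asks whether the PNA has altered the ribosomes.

Band positions arise from everything that happens to RNA, both in the cell and during extraction. Tat-PNA treatment followed by hot formamide can displace 23S and 16S, and the displacement survives column cleanup. Tat alone is not known to do this, so that ordinary lane settles nothing.

Before writing, I need fresh cultures with the same treatments plus scrambled Tat-PNA. After RNAprotect, I'll divide each and pellet the cells. One portion repeats the original lysis. The other sits for 5 minutes at room temperature in pH 8.0 TE with lysozyme at 0.5 mg/mL, before I add 3.5 volumes of RLT and make it 60% ethanol. Using miRNeasy columns for both keeps cleanup out of the comparison.

I'll run 60 ng of each side by side on a 6% urea-polyacrylamide gel. Should both conjugates shift the bands only with formamide, my report will say extraction artifact. I won't claim that conjugate sticks to the RNA, since that mechanism is unproven. Any future conjugate gets this check too.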